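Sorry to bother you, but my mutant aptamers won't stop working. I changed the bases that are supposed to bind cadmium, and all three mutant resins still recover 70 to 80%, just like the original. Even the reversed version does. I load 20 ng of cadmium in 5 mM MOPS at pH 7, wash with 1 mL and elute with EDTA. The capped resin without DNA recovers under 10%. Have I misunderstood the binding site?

You may have the binding site right, but this assay probably can't test it. In 5 mM MOPS, the phosphate backbone of any DNA acts as a cation exchanger, and 20 ng of cadmium is only 0.18 nmol. Your capped resin and reversed sequence both point to nonspecific binding by DNA.

I'd try the following, comparing the original with the reversed version first:

1. Add competing ions. Start with 5 mM magnesium chloride alone at pH 6.0 for conditioning, load and wash, checking the pH after adding your standard. Magnesium probably occupies the nonspecific sites. This suits lead aptamers on Sepharose but may not suit yours, so also try magnesium or calcium nitrate, or the original selection buffer. Check each against control DNA, since sodium or potassium buffers can leave background binding even with magnesium present. Avoid high chloride, which complexes cadmium.
2. Wash more thoroughly. Collect five 1 mL washes separately and measure them alongside the flow-through and eluate. Weakly held cadmium should emerge earlier.
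3. If both still retain it, step the magnesium up to 10 mM, then try less DNA, since a large excess hides differences in affinity.

Once the original retains cadmium and the reversed version doesn't, check that it rejects other metals, such as cobalt and zinc, and retest the mutants under those conditions. Any that still bind may then have changes outside the real site. Include an unrelated sequence of the same length, such as poly-T, as reversal can preserve some motifs.

If everything loses cadmium together, try less magnesium, then check the free aptamer by equilibrium dialysis or calorimetry. Binding in solution would implicate immobilisation and suggest a longer spacer, while no advantage over the controls would call the aptamer itself into question.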